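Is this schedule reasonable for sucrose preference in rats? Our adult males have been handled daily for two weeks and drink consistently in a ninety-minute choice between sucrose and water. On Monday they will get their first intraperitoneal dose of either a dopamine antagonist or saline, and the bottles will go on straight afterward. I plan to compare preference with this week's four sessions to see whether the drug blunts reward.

Monday would be the first time these rats drink straight after an injection. In mice, even well-handled ones, an unfamiliar saline injection can increase water drinking while leaving sucrose drinking nearly unchanged. Because preference is 100 × sucrose / (sucrose + water), that looks like blunted reward. The evidence is limited and comes from male mice, so check whether your rats do it.

Postpone the antagonist and inject saline immediately before Monday's session. Compare each rat's water volume, corrected for empty-cage drip, with its four uninjected values. If it rises, repeat the injection and session every day, right up to dosing. Avoid rest days, since the response in mice can persist with alternate-day injections and tends to fade with daily ones.

Let water intake after injection tell you when to proceed. Three successive sessions with water and preference inside their uninjected ranges is a sensible, unvalidated criterion. Make those sessions your baseline, retain Monday's planned saline group for the eventual drug day, and examine both volumes before concluding anything about reward.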